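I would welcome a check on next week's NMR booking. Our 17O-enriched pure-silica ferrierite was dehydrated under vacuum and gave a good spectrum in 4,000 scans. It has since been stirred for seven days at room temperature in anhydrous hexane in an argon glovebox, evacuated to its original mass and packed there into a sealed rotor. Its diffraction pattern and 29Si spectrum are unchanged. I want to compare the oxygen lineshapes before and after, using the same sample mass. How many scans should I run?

Run 4,000 scans again. Pure-silica zeolites can lose a substantial share of their oxygen label when stirred in liquid water, even though they are hydrophobic and their diffraction patterns and 29Si spectra may barely change. That loss requires water to supply the replacement oxygen. Your dehydrated powder met only anhydrous hexane, which contains no oxygen, and it stayed under argon. The original enrichment therefore still applies. Keep the flip angle and recycle delay the same, normalise by mass as usual, and compare the lineshapes directly.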